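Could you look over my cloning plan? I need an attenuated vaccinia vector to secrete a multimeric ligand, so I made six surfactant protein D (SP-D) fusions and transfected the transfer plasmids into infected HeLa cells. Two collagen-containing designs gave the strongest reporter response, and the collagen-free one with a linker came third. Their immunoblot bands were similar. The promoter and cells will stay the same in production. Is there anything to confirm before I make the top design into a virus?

It is tempting to retest the leaders at matched concentrations, but that cannot tell you how much protein a recombinant will make. Collagen-containing SP-D fusions can win your screen and then express poorly from the genome, despite unchanged cassettes and cells. Your top two could fail together.

Build your first and third designs now, in parallel, keeping the N-terminal peptide and coiled coil in both. Verify and titre the stocks, then infect HeLa cells side by side at the same multiplicity and harvest together.

Titrate those supernatants beside your saved screening samples, recording the dilution factor that gives a fixed, unsaturated response. See whether the ratio between designs has shifted. Add a reducing blot against a shared epitope, where faint bands mean low yield and normal bands with weak activity suggest faulty function or assembly.

Choose on the recombinants' reproducible activity per volume, and check growth against the empty vector. I tentatively expect better expression without collagen, but the evidence covers only one partner and strain, so let your own comparison decide.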